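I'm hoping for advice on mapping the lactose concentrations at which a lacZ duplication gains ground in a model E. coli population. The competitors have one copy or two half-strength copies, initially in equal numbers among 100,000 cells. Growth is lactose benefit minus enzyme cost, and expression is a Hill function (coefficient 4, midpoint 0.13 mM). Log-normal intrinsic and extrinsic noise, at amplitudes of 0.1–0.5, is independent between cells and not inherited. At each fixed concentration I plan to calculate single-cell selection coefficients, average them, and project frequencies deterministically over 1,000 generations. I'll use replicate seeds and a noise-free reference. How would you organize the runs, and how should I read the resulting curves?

The key detail is that your noise is independent and not inherited, which determines whether averaging loses anything important. Each lineage redraws its expression every generation, so expected genotype growth depends on mean offspring number. With 50,000 cells per genotype, fluctuations in that mean are over 200 times smaller than the single-cell spread. Averaging is therefore sound for mapping where the duplication gains.

Sweep lactose logarithmically, sampling densely around 0.13 mM, for each intrinsic and extrinsic amplitude. Match mean expression between genotypes, draw intrinsic noise separately for each copy, and share extrinsic noise within a cell. Calculate s against the single-copy mean fitness, use seeds for error bars, and project frequency as 1/(1 + exp(−st)) for small s.

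The noise-free reference should stay at 0.5. With noise, two copies halve the intrinsic variance, so the duplication gains where growth is concave in enzyme level and loses where it is convex. Dominant extrinsic noise shrinks its relative noise advantage. Read zero crossings as the boundaries, with s = 0.001 giving about 73% after 1,000 generations.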